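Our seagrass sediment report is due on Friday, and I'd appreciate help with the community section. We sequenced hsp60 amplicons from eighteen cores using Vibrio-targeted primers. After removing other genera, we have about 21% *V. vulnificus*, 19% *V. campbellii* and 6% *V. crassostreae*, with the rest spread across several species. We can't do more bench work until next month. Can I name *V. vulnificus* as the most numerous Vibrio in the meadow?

Those reads don't establish that it is. For Friday, present them as read percentages and say that *V. vulnificus* is probably overestimated, by about twofold or a little more at this level. Flag any *V. cholerae* as probably inflated too. These species have an hsp60 copy on both chromosomes, which may boost their signal alongside primer preference. *V. crassostreae* can be underrepresented severalfold, so it might actually outnumber your apparent leader. Explain that these expectations have little validation and could shift or reverse with other primers. Don't present halved values as corrected data.

Next month, prepare balanced and skewed mixtures of counted cells of your main species, and run them through the same workflow from extraction onward, summing both copies per species. In the balanced mixture, each read share divided by its cell share gives an efficiency, e. Convert each core's read shares, r, with p_i = (r_i/e_i) / Σ(r_j/e_j), trying a range of efficiencies for untested species. Name a leader only if the formula recovers the skewed mixtures and the lead exceeds the remaining uncertainty.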